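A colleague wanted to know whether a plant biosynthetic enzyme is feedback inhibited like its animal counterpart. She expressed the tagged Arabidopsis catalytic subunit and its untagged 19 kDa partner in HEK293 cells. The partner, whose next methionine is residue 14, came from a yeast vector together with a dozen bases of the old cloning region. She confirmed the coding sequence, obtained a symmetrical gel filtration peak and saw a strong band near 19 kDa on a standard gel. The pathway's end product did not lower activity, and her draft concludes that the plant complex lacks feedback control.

The conclusion has to wait, because none of these checks shows that the partner is complete. Bases carried over in front of a gene may cause translation to begin at a later methionine. The resulting protein can make up most of the preparation and assemble into a well-behaved complex, yet lack the segment needed for inhibition. Purifying through the other subunit does nothing to exclude it.

She should begin with the arithmetic. Initiation at residue 14 drops thirteen residues, and 13 × 0.11 kDa is about 1.4 kDa. That is easily missed when a band is judged against markers.

Next she should discard the inherited bases, either by choosing a different site or by PCR with a forward primer limited to a clamp, the restriction site, a Kozak element and the first codons. The second codon must still encode the plant residue, since the alanine often introduced during Kozak optimization can impair ligand response. An N-terminal tag should be avoided too. In parallel she should clone a version that begins at residue 14, then sequence both plasmids from the promoter across the downstream junction.

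The decisive step is to load her original complex and both new ones next to each other on a gel capable of separating 1–2 kDa. A lone band above the deletion indicates intact partner. Comigration or a doublet points to truncation, however strong the lower band is. Mass spectrometry or N-terminal sequencing can settle any uncertainty.

Finally, she should measure specific activity and titrate the end product against each complex and the catalytic subunit alone. If the rebuilt complex resembles both the deletion and the free subunit, she should confirm its terminus before interpreting that.

This failure is not widely documented, its mechanism is unproven, and her extra bases may be innocent. If verified full-length protein remains insensitive, she can report no feedback under her assay conditions.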